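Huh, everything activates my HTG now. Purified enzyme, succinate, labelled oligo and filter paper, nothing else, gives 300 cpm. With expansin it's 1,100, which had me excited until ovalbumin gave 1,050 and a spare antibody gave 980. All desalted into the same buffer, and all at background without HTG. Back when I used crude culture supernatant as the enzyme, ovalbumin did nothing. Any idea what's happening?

This is almost certainly a carrier protein effect. Dilute purified HTG is easily lost on surfaces or inactivated, and nearly any protein protects it. Your crude supernatant already supplied that protection, so ovalbumin had nothing to add.

There are two likely routes, and carrier fixes both:

1. HTG is sticking to tubes, tips or unproductive sites on the paper. Use low-binding plastic and put carrier in the diluent before adding enzyme.
2. HTG is losing activity during incubation, in which case a time course will flatten early without carrier. Dilute it just before use and keep the papers sealed and moist.

Titrate BSA or ovalbumin at 0, 0.1, 0.3, 1 and 2 mg/ml, then use a concentration comfortably on the plateau in every reaction. Genuine expansin stimulation should survive even a large excess of BSA. On that background, compare expansin with an equal extra mass of ovalbumin and with heat-inactivated expansin. Include a buffer-only addition, ideally from a mock desalting run, to rule out something from the columns. If carrier alone doesn't give a stable baseline, try 0.01% Tween 20 as well.

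Your 1,100 versus 1,050 cpm is no evidence of a specific effect yet, but the carrier response could be hiding one. So could the pH: bacterial expansin may give little boost at HTG's optimum of 5.5 and a clear one at 4.5. Your expansin may differ, so compare with and without it at pH 4.5, 5.5, 6 and 6.8, keeping carrier in. If expansin still adds nothing across several doses with HTG in its linear range, check it independently by paper weakening or wall extension.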